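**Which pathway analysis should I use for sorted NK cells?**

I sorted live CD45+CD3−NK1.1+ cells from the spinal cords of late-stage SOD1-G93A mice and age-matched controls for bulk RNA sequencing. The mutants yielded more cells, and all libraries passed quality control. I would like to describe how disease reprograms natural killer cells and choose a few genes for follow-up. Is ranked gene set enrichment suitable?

**Best answer**

It is, once you know that both sets of tubes held the same cell type. Your sort can collect microglia and CD45-high F4/80+ myeloid cells, since both can be NK1.1-positive in sick SOD1-G93A cord. That is probably real protein, given that the microglia upregulate Klrb1c, its gene. The higher yield is thus no proof of extra NK cells, or of any innate lymphoid expansion, and a changed mixture would look like reprogramming.

Start by comparing Ncr1 and Eomes with C1qa, Hexb and Adgre1 in each library. If the first pair falls as the others rise, suspect composition. Deleting myeloid genes won't rescue the analysis, because many transcripts are shared.

Then sort again. Collect CD45-high CX3CR1−F4/80−CD3− cells positive for NK1.1, NKp46 and CD49b as your NK sample. Collect CD45-intermediate CX3CR1+ microglia and CD45-high F4/80+ cells separately, and run enrichment within each population.

This rests on modest evidence, and other groups do describe NK entry. Check your own mice by backgating the old gate in the new panel and measuring Klrb1c in the myeloid fractions.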